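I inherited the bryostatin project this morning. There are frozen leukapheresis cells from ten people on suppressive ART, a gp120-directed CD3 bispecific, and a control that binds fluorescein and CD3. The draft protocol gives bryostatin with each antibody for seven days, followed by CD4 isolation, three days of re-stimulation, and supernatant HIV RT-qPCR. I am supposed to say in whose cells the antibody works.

What would I conclude if the two antibodies gave the same number? Ours might have failed, or bryostatin, a PKC agonist, might already have depleted or desensitized the responsive cells. I need to see what bryostatin does alone in each of the ten.

That means four replicated conditions: vehicle (V), bryostatin (A), bryostatin with control (C), and bryostatin with our antibody (T). I will match antibody doses, maintain antiretrovirals, and re-stimulate equal viable counts, including V.

Before opening the T results, I will write down what counts as an A/V drop beyond replicate scatter and mark those people. I also want C/A near one, since a departure suggests target-independent CD3 effects, and enough RNA in C to quantify a further fall. My estimate will be 100 × (1 − T/C) on medians, with a rank test.

Where a marked person shows no benefit, I will write "inconclusive." All ten stay in the report, together and by group, because the evidence is too slight to say that marking predicts non-response.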